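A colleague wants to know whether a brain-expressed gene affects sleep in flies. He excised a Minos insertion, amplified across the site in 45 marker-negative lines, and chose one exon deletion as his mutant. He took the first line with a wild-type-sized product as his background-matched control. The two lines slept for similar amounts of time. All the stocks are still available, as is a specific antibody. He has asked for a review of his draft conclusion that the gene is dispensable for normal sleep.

The conclusion depends on the control making normal protein, which has not been shown. An excision line can lack detectable protein even when the element is gone and every exon is intact. PCR sizing misses tiny changes and anything beyond the primers. If this control is such a line, he has compared two mutants, and similar sleep would be expected whatever the gene does. The evidence for this problem is a single characterized allele, so its frequency is unknown, but it is easy to check.

1. Validate the antibody in a tissue rich in the protein, confirming that staining disappears in a known null or in homozygous deficiency embryos.
2. Stain homozygotes from all 45 lines, starting with the two in the sleep experiment. Process positive and null controls alongside them. Exclude nothing because of band size.
3. In unsaturated images, calculate S as the structure's mean intensity minus background from the same image. Residual signal is (S_line − S_null)/(S_control − S_null), using an established wild type as the control. Set cutoffs from variation among those wild-type animals.
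4. Cross reproducibly reduced lines to a deficiency and, if available, an independent null. Score staining and sleep against the corresponding heterozygous controls. Keep lines that fail to complement, and test rescue with a cDNA transgene.
5. Sequence the whole locus, including introns, in the candidates and the intended control, and compare with the parental chromosome. The reference genome alone cannot separate new lesions from strain polymorphisms.
6. If only a small noncoding change appears, examine its conservation across Drosophila species. Keep the confirmed allele, although causation remains unproven and a rearrangement could have been missed.
7. Accept a precise excision as the control only if its protein and phenotype are normal.

If his original control passes, the comparison stands. Otherwise he should repeat it with one that does. An independent allele should confirm the result, since absent staining cannot distinguish a null from a strong hypomorph.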